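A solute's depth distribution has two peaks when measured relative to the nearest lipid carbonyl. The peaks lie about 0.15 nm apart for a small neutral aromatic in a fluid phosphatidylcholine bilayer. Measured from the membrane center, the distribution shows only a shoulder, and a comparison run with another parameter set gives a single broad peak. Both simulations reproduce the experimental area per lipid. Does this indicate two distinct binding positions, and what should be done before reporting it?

Probably not. The likeliest cause is the reference: the nearest carbonyl switches between lipids and between the sn-1 and sn-2 esters, whose depth offset is comparable to your splitting. Choosing the nearest atom also builds contact packing into the distribution. Incomplete sampling comes next, followed by two real orientations favored by one force field. Matching the area per lipid doesn't validate the ester depths or the solute's interactions.

Before reporting it, I'd do these checks in order:

- Recalculate depth against the mean height of carbonyls within about 1 nm laterally in the same leaflet, treating sn-1 and sn-2 separately. If the peaks merge, the reference caused the split.
- In each model, check that the sn-1 ester lies deeper than sn-2 and that upper-chain order parameters match NMR. In POPC, these checks favor the original Slipids over the 2020 update, which puts both esters at one depth. Such overlap could give a single peak for the wrong reason.
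- Compare at least three independent starts per parameter set, with block-averaged errors. The shoulder should recur, with dozens of transitions. If exchange is rare, use umbrella sampling.
- Plot depth from the membrane center against ring tilt and any hydrogen bonding. Real states should form separate basins, and a barrier below about kT is better described as one broad well.
- Compare both models with measured partitioning and, if available, NMR depth or orientation data.

Unless two states survive those checks, report a broad distribution with a model-dependent shoulder, and show the center-referenced profiles from both parameter sets.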